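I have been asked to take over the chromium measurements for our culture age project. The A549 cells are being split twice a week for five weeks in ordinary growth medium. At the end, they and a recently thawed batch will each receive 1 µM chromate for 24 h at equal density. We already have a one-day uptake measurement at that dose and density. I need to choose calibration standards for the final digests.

Can I plan around the existing reading? It would mislead me if the cells were passaged in chromate for weeks, because their burden can then settle well below the first day's value. These cells spend their five weeks in ordinary medium, however. Both groups meet chromate only for the final 24 h, which is the exposure we have already measured.

I will centre the standards on that digest concentration, adjusted for cell number and digest volume, include untreated controls, and measure both groups as usual. No chronic pilot is needed.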